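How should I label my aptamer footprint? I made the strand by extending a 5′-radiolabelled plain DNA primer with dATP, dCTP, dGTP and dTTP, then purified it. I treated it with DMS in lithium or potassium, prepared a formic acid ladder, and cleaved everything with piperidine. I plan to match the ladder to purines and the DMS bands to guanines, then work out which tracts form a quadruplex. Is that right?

Yes, that reading fits your DNA. With enzymatically prepared aptamers, it is worth checking the nucleotide mix, because 5-aminoallyl-dU used in place of thymine can add bands to both reactions and must then be counted. You used dTTP and a plain primer, so your ladder is A+G and your DMS lanes report G.

Write down the purine positions and find a cluster whose spacing you can recognise on the gel. Number from there, since the lowest visible band need not be the first purine. Cleavage at position n leaves n−1 nucleotides attached to your label. Cytosines and thymines should appear as gaps, and adenines should be strong only in the ladder. Include untreated and piperidine-only samples to reveal background breaks.

For each guanine, subtract background and express the intensity as a fraction of total lane signal. Divide the potassium value by the lithium value and subtract the result from one. Values near one indicate strong protection, and runs of such guanines are your likely quadruplex tracts.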